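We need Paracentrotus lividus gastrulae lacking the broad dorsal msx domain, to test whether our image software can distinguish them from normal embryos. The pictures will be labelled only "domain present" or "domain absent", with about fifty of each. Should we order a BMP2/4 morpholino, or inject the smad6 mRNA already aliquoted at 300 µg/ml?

A generous dose of inhibitor can disable a related process along with its target, which matters whenever you assign the outcome to one of them. Bafilomycin, used to stop digestion in lysosomes, probably also stalls exit from the Golgi, and so can mislead people about where a protein normally goes.

Above about 220 µg/ml, Smad6 does suppress Nodal targets as well as BMP targets. Someone mapping the ciliary band would see it spread ventrally and might wrongly credit BMP. Your labels, however, make no claim about pathways or ventral tissue. Dorsal msx needs BMP2/4, whose expression needs Nodal, so blocking either or both supplies the picture you want.

Use the smad6 aliquots. Stain injected embryos and normal siblings together, and count those with msx only in the vegetal-most ectoderm as lacking the broad domain.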